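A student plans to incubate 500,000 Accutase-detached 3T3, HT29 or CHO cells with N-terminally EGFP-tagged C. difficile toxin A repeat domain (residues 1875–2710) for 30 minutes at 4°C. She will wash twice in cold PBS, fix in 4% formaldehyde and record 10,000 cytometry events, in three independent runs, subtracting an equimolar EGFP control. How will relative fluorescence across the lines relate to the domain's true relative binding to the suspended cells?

The repeat domain of toxin A folds into a long, rod-like solenoid with several carbohydrate-binding sites spaced along it. Each site is formed locally by neighbouring repeats, and together they hold the protein on cell-surface glycans. Each fusion molecule carries one EGFP, and at 4°C endocytosis is largely stopped, so the fluorescence remaining after washing is proportional to the amount of surface-bound protein.

Could EGFP redirect the domain to different sites? It would have to reshape the sugar-binding pockets or bind cells appreciably itself. A compact, independently folding 27 kDa tag at one end of a roughly 95 kDa rod is very unlikely to remodel pockets along its length. At most it might hinder the nearest one, slightly weakening binding on all three lines without changing which sugars are recognised. EGFP itself sticks little to cells, and the equimolar control subtracts that contribution along with each line's autofluorescence.

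Relative fluorescence should therefore track the domain's true relative binding to the suspended cells. The line that binds most will be brightest, and a line with twice the corrected mean signal carries roughly twice as much domain per cell at the concentration used. Ten thousand events will give a precise mean for each sample, and the three runs will show how reproducible the differences among 3T3, HT29 and CHO are.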